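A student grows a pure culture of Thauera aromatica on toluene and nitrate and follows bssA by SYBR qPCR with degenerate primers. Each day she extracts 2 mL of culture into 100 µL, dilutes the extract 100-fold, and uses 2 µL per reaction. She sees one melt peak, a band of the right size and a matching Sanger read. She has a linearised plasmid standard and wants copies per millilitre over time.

SYBR fluorescence follows total double-stranded product, so converting it into gene copies assumes that the product is the target. In environmental DNA, broad primers can break that assumption by copying many unrelated genes, which hide within one band and beneath one Sanger read. Here the template is a pure culture. One genome offers few alternative priming sites, and a substantial side product would normally show in the melt curve, gel or trace. Her checks are adequate, and the ordinary standard curve applies.

Starting from N copies, with efficiency E, a reaction holds N × (1 + E)^c copies after c cycles. It crosses the fluorescence threshold at a fixed amount K, so K = N × (1 + E)^Cq. Taking logarithms gives Cq = b + m × log10(N), where m = −1/log10(1 + E). The procedure follows from this line.

1. Run tenfold dilutions of the standard in triplicate, spanning the samples' range. Include no-template controls and an extraction blank to reveal contamination.
2. Fit Cq against log10 copies to obtain the slope m and intercept b.
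3. Calculate E = 10^(−1/m) − 1. Perfect doubling gives a slope of −3.32, and efficiencies of about 90 to 110% are usually accepted.
4. Run the samples in triplicate. Test for inhibition with a further tenfold dilution, which should delay Cq by about 3.3 cycles.
5. For samples within the standard range, calculate N = 10^((Cq − b)/m).
6. Undo the handling. Multiply by 100 for the dilution and by 100/2 for the portion of extract assayed, then divide by 2 mL. Copies per millilitre therefore equal 2,500 × N.
7. Plot these values against time on a logarithmic axis, showing the spread among replicates.

She can report the results as bssA copies per millilitre, with the usual note that they are not corrected for extraction losses.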